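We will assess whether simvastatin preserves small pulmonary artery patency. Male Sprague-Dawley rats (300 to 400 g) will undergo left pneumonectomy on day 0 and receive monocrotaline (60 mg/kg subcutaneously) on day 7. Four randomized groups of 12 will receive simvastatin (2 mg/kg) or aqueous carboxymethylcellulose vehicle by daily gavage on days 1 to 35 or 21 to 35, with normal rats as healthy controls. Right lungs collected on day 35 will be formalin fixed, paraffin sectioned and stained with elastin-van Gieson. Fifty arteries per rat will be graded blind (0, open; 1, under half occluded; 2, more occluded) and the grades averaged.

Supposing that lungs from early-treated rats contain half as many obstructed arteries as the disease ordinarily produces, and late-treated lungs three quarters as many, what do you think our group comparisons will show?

Let's follow what touches these rats besides the intended injury. Pneumonectomy raises flow through the right lung, and monocrotaline damages its endothelium, together producing occlusive neointimal lesions. On top of that we add restraint, a gavage tube and carboxymethylcellulose. Could those shift our disease baseline? The polymer is essentially unabsorbed, and although it can affect gut mucus and flora, a small daily dose is unlikely to alter such a strongly driven lesion by anything approaching a quarter. Handling stress should be modest, and aspiration would give sporadic airway inflammation. Each treatment schedule also has its own vehicle group, so these effects fall on both sides of the comparison.

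Next we have simvastatin itself, which is already present in the early group when monocrotaline arrives. Monocrotaline needs activation by hepatic CYP3A, which also handles simvastatin, so we might be weakening the original insult. That would require substantial enzyme inhibition, which is unlikely from 2 mg/kg of a rapidly cleared drug. It also couldn't explain a benefit from dosing begun on day 21.

Finally, formalin and paraffin processing shrink tissue and can make arteries look narrower. They don't create neointima, however, and elastin-van Gieson shows us the internal elastic lamina, so we can distinguish growth inside it from simple collapse. The healthy lungs will show how much background the processing contributes.

We should therefore see healthy rats scoring near zero, both vehicle groups scoring high and close together, and both simvastatin groups falling below their matched vehicles. If obstructed arteries keep a similar mix of grades 1 and 2, early treatment will give about half the vehicle score and late treatment about three quarters. For illustration, a vehicle score of 1.6 would become roughly 0.8 and 1.2. We would conclude that simvastatin partly preserves patency, with the earlier, longer course giving the larger and more easily detected benefit.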